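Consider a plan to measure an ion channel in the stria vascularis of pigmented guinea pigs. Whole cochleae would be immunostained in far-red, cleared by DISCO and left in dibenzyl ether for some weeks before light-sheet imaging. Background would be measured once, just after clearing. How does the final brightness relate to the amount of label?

Brightness at time t is label plus background: I(t) = S + B(t). Subtracting the initial background leaves S + B(t) − B(0), so any growth masquerades as label. In pigmented mice, nonspecific strial background almost always grows beyond one to two weeks in dibenzyl ether, and can exceed S. If lengthy solvent contact drives this, as seems likely, guinea pigs may behave similarly. Measure B(t) − B(0) by imaging no-primary controls on day one and alongside the samples at fixed settings. As a precaution, schedule imaging within a week of clearing.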